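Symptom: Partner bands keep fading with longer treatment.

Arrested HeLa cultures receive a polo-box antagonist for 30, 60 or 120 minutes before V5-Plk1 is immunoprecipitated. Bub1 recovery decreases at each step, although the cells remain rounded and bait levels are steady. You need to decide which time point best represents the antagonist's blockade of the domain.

Bub1 docking depends on phosphorylation by Cdk1, which Plk1 helps keep active. Probably for this reason, antagonists can remove around half the signal indirectly, nocodazole and okadaic acid notwithstanding.

Switch to Plk1-primed PBIP1/CENP-U, choosing a time when its phosphorylated form remains intact in lysate. Divide precipitated phospho-PBIP1 by V5, express this as a fraction of vehicle, and subtract from one. Run an antagonist-resistant, binding-competent bait to reveal indirect losses. Reports conflict, so trust this readout only if your resistant bait keeps its PBIP1.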